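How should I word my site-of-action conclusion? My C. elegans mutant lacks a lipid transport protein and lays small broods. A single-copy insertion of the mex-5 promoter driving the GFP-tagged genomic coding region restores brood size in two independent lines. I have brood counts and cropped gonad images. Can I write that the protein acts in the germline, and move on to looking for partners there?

Not yet. Rescue shows that the protein works, but you have not shown where it is made. Your construct retains native introns, and such transgenes can be expressed in intestine despite a germline promoter, possibly through intronic GATA-factor sites. The frequency is unknown, but the gut supplies lipid to oocytes, so expression there could explain your rescue.

First, image whole animals from both lines, including a long exposure. Subtract the mean intestinal intensity of age-matched untagged worms imaged identically. Don't dismiss the remainder as gut granules if it exceeds control variation, is specific to the GFP channel and appears in both lines. Scanning the introns for sites cannot replace this, because short motifs occur by chance.

If there is gut signal, look for transgene RNA there to distinguish local expression from imported protein. Then insert a cDNA version with synthetic introns at the same locus and image again. If the signal persists, examine the promoter, untranslated regions and insertion site. Claim germline action once the extra expression is gone and broods are still restored.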